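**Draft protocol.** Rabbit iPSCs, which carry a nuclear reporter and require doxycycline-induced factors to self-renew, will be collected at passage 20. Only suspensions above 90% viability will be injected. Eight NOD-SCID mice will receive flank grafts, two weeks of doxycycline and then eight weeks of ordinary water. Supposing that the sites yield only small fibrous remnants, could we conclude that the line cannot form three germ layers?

**Comments.** A dead inoculum is the first explanation most people would offer, and your viability threshold deals with it.

The harder problem is that the only inspection comes long after a needed stimulus has ended. Where tissue persists only under stimulation, a late look cannot separate what never developed from what started to develop and then receded.

Your remnants would be ambiguous in just this way. Established grafts of similarly dependent pig cells can lose half their diameter in the first week without doxycycline, probably because the transgenes still sustain them. Whether they eventually vanish is unknown, and regression in rabbit grafts is only a suspicion. Even so, you could not draw that conclusion, and might discard a useful line if you did.

Build a sizeable graft and examine it shortly after withdrawal, treating these timings from one pig line as provisional:

1. Give 2 mg/mL doxycycline in the water from injection, and follow an untreated group for equally long.
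2. Continue until each tumor approaches 10 mm, within humane limits, allowing around seven weeks.
3. Change to plain water and measure daily to learn whether rabbit grafts regress.
4. Harvest seven days later, or sooner if the diameter halves or reaches 5 mm.
5. Stain for βIII-tubulin, smooth muscle actin and SOX17, which can all appear this early in pig grafts, and require overlap with the reporter.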